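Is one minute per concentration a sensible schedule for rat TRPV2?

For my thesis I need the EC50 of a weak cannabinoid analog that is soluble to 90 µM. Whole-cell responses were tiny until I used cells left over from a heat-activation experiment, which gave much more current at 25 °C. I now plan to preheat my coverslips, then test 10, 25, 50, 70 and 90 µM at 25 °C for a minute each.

Probably not at 25 °C. Heating has fixed the size of your response, but sensitized channels can still need well over a few minutes to settle with a weak agonist. One-minute readings would fall short and skew the EC50. The main change is to **record at a steady 42 °C and let the trace decide when to switch**.

Also prime each cell while recording it, using a new coverslip every time, so that all share the same history. In calcium-free solution without drug, hold at −70 mV and make a single 5 °C/s excursion to about 60 °C. Look for abrupt inward current near 55 °C.

Drop to 42 °C, hold at 0 mV, and start −100 to +100 mV ramps. Take a stable baseline, then let each concentration level off. Fit the baseline-subtracted currents at each end of the ramp to I = Imax/[1 + (EC50/c)^h], with c the concentration and h the slope.

The EC50 is specific to these conditions and is unresolved if the curve still rises steeply at 90 µM. This recipe isn't widely validated, so include heated vehicle and untransfected controls.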